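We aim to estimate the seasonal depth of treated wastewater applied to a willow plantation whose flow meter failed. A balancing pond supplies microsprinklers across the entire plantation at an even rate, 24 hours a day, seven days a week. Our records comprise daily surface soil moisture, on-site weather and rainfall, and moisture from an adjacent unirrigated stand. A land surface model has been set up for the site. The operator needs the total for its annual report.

Candidate inputs will be modeled as constant within each window. That choice would be risky for a plantation dosed in short cycles, because pulses can produce wetter modeled soil than the same volume delivered evenly. With 0.01 cm³/cm³ capable of shifting estimates by at least 20%, treating morning doses as continuous can add about half to a total without spoiling correlation. Here the pond delivers water around the clock, so constant input describes the real operation and alternative schedules are unnecessary.

We will first assess model–sensor offsets in the unirrigated stand. For each 24-day window, we will draw 100 rates from a range centered on the system's expected delivery. Each simulation will receive the weight exp(−Σ(observed − simulated)²/(2σ²)), where σ denotes the sensor error standard deviation. After normalization, weighted mean input less rainfall will give the applied depth. Resampled states will start the following window, and the depths will be summed.

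Experience with these sensitivities varies between laboratories. The analyst will therefore confirm, before reporting, that the procedure recovers the seasonal total from a synthetic continuous application with realistic noise.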